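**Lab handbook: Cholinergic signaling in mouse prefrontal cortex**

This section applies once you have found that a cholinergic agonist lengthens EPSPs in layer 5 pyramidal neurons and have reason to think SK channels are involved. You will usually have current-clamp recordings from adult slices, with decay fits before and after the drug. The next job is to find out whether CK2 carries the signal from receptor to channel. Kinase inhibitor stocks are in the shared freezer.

Base the answer on apamin-sensitive current. Simply repeating the EPSP experiment in TBB can falsely implicate CK2, because CK2 inhibitors can slow decay by a route that does not need SK channels. The agonist then has little left to prolong, although it may still suppress the channels. Scaling to a baseline taken after incubation makes this invisible.

1. **Prepare four sets of slices.** Allow at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or 100–200 nM Go6976. The two CK2 inhibitors should agree, and Go6976 tests whether PKC is responsible instead.
2. **Voltage-clamp by perforated patch.** Use 80 μg/ml gramicidin in a potassium-based internal solution, so that intracellular signaling is preserved.
3. **Add 1 μM TTX and 10 μM XE-991.** Sodium and KCNQ currents would otherwise contaminate the measurement.
4. **Step from −50 to +10 mV for 100 ms.** Calcium entry opens SK channels, which contribute to the outward tail you measure on returning to −50 mV.
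5. **Record baseline, then agonist, then 100 nM apamin.** The last condition tells you how much of the tail is not SK current.
6. **Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin).** This gives the proportion of each cell's SK current that the agonist spared.
7. **Compare each treatment with vehicle, using confidence intervals.** F should approach 1 when an essential kinase is inhibited. Wide intervals leave a partial contribution open.
8. **Validate any supporting EPSP data.** Compare raw baseline time constants, and run 20–30 minute inhibitor wash-ins on untreated cells, both without and after apamin. Slowing in apamin makes an apparent block inconclusive. Input resistance cannot substitute, because it may not change.

This guidance rests on limited work in juvenile rat hippocampus, and other labs report mixed results, so use step 8 to check it in cortex. Somatic tails may also miss changes confined to spines.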